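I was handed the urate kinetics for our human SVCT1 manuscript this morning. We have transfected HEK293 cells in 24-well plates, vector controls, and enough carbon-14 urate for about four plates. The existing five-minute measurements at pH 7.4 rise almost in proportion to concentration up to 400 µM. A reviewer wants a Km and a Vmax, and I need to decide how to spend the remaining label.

I should run the curve at pH 10, once one plate has confirmed that tracer uptake holds up. Neutral buffer will not readily dissolve the millimolar urate I need, whereas alkaline buffer gets me to 1.5 mM.

My instinct is to budget for losing over half the signal, given a second pKa near 10 and some stress on the cells. But that assumes transport tracks the bulk monoanion and peaks at neutrality. For five minutes with SVCT1, the right expectation is roughly 100% of normal. That rests on few replicates and has no known mechanism, so I will check it.

The first plate gets 10 µM urate at both pH values in sodium-matched Krebs–Ringer, with 20 mM CAPS in the alkaline wells. I will divide counts per milligram per minute by medium counts per microlitre, subtract the corresponding vector clearance, and put a confidence interval on the ratio.

With a ratio near one, linear uptake and intact monolayers, I can proceed, converting clearance to rate by multiplying by S and fitting v = Vmax × S/(Km + S). I will label the constants as pH 10 values and flag a Km near 1.5 mM as poorly constrained. If uptake shifts substantially, the reviewer gets neutral clearance instead.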